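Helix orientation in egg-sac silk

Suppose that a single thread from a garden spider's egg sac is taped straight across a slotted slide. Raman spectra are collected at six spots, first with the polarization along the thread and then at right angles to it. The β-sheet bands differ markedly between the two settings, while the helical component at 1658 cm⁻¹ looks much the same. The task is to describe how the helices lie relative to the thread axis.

Two kinds of helix share the 1658 cm⁻¹ band, and they respond oppositely to polarization. With P = (I∥ − I⊥)/(I∥ + I⊥), calculation gives roughly +0.7 for axial α-helices and −0.7 for axial 3₁-helices. Similar contributions therefore average to zero even in a highly ordered thread. The verdict must include bands that do not cancel at the same composition.

Fit the paired spectra together between 1150 and 1750 cm⁻¹, without rescaling either, using Gaussian–Lorentzian peaks of matching position, width and shape. Obtain P from the heights at 1266, 1241 and 1416 cm⁻¹, and judge its uncertainty from the six spots and repeated fits.

Distinct polarization at both 1266 and 1416 cm⁻¹, alongside a flat amide I, indicates oriented helices and suggests that both kinds are present. A positive 1241 cm⁻¹ value is insufficient, since aligned sheets also produce one. Reserve "consistent with random" for threads in which all helical bands are near zero with little uncertainty, and leave conflicting results open.

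How widely silks show this cancellation is unknown. Polarized infrared near 1265 cm⁻¹ offers an independent check on orientation.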